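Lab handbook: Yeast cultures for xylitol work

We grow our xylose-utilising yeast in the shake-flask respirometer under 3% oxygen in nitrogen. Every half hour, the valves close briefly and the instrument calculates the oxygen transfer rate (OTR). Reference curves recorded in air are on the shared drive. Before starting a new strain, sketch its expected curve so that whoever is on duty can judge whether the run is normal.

1. Draw a shoulder lasting hours between the exponential rise and the plateau. Copying air's sharp corner could make a healthy run look faulty.
2. Put the ceiling near kLa × C*, the transfer coefficient times oxygen saturation concentration. Saturation follows headspace oxygen, so expect roughly one seventh of air's ceiling.
3. Inspect raw oxygen readings for closure dips and decline across cycles. Both shrink the driving force as respiration grows, probably contributing to rounding.
4. Run an air control, because this expectation rests on limited methanotroph evidence.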